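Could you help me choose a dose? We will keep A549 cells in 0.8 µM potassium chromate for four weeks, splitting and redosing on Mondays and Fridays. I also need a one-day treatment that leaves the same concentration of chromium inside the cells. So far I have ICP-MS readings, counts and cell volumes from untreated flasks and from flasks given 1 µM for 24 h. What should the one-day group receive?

A549 cells passaged in chromate can settle at roughly a third of their 24 h chromium concentration, even with fresh doses and slower growth. Although chromium is trapped as Cr(III), projecting a rise from day one could therefore set your dose several times too high.

Run the 0.8 µM arm for two weeks first, measuring weekly to confirm a plateau. Keep harvest density, medium volume and time since dosing fixed. Calculate each burden as chromium amount / (cell number × mean cell volume), and subtract untreated background.

Your estimated dose is then 1 µM × chronic burden / burden after 24 h at 1 µM. Expect something near 0.3 µM. Test 0.1, 0.2, 0.3, 0.5 and 0.8 µM at the chronic harvest density and interpolate, since matching density may narrow the gap.

Confirm the match in sister flasks at week four. Also sample a day after feeding and just before the next feed to catch any peaks. The one-third figure has limited support and no established cause, so let your pilot decide.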